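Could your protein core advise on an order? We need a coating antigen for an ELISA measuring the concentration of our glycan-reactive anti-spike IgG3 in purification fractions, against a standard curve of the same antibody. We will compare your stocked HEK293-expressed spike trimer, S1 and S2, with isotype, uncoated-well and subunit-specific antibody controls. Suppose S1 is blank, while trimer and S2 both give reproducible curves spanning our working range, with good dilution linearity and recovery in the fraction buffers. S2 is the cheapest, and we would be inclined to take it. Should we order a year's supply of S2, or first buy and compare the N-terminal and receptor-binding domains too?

Your standard and your unknowns are the same antibody on the same plate, so the coating antigen only has to treat them alike. What matters is whether anything else about a purification fraction could change the signal per microgram.

Buffer is the obvious candidate. Fractions can carry acid, salt or host-cell material that the standard lacks, and binding to glycans could be sensitive to those. But good recovery in the fraction buffers, together with linear dilution, is direct evidence against meaningful interference over your working range. The antibody's physical state could also differ, since IgG3 can aggregate after acid elution and aggregates may bind more avidly. That would be a limitation with any spike coating, though, so buying other domains would not remove it, and your linearity gives no hint of trouble.

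Then there is the antigen itself. An isolated subunit need not carry the same glycans as it does in the trimer, which would matter if you were mapping the epitope or comparing different antibodies. Here, whatever S2 displays is offered equally to standard and sample. A shift in glycosylation between lots could move the curve, but the unknowns would move with it, and the isotype and uncoated wells already cover nonspecific sticking.

Could the blank S1 be hiding something useful? Provided its subunit-specific antibody gives a signal, the protein is on the plate and your antibody simply does not bind it detectably. The N-terminal and receptor-binding domains both lie within S1, so they are unlikely to do better. Either might display somewhat different glycans when expressed alone, but even a positive result would only give you another antigen for a job that S2 already does at the lowest price of the three. The trimer likewise offers no practical advantage when both curves span the range you need.

I can see no result from the extra comparison that would be likely to change your purchase. If the results come out as you describe, order the year's supply of S2 and skip the two domains.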